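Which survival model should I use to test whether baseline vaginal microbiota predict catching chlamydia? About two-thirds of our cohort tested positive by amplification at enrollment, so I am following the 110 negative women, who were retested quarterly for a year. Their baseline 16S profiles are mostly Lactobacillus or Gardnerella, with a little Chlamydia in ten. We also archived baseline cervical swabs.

A discrete-time survival model suits quarterly testing, but those ten may have been infected already, making later positives look like new infections. At your prevalence, 95% sensitivity leaves roughly 9% of negatives infected. A better detection limit doesn't rule this out, since it applies only to what reaches the tube.

Run replicate chlamydia-specific qPCR on separate extracts of their archived swabs. Most will probably confirm, but evidence is slim, so include blanks and read-free negatives for comparison. Reclassify confirmed women as infected at baseline, remove them from the at-risk set, and report results both ways.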